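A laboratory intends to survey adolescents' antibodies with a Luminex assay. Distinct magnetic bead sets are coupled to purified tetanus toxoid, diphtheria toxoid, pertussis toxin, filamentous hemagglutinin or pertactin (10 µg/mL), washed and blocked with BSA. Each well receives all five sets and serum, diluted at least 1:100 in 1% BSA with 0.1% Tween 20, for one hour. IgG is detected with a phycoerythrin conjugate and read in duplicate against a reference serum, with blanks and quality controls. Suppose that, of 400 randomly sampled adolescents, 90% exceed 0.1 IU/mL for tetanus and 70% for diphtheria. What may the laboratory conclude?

Picture an anti-tetanus IgG molecule as it leaves the serum. It is diluted into BSA and mild detergent, where it stays folded and is discouraged from sticking to plastic. For an hour it encounters five kinds of bead. Could the wrong one capture it? These antigens are immunologically distinct, so they largely draw on separate antibody populations, and the beads present very little antigen overall. To shift your percentages appreciably, cross-binding would have to move many sera across the cutoff. There is little reason to expect that here, and sharing a well should give much the same result as separate assays.

Our antibody then binds a toxoid that has been chemically inactivated and coupled to a bead. Some epitopes are altered, but many remain, and the reference antibodies meet the same surface. Vaccine-induced IgG generally holds on through washing, conjugate incubation and the wait for reading, with shared losses absorbed by calibration. An occasional serum binds the beads or BSA nonspecifically, but dilution, Tween and soluble BSA should keep that a minor contribution.

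At the reader, the antibody is counted for binding, whether or not it would neutralize toxin. Binding and neutralization diverge most at low concentrations, which is why 0.1 IU/mL is the customary, conservative threshold for such assays. Some borderline individuals may be misclassified, but erasing your gap would take a net error in about 80 of the 400.

With the quality controls in range, you can conclude that about 90% of the sampled adolescent population has tetanus IgG, and about 70% diphtheria IgG, above the accepted protective threshold. The 95% confidence intervals are roughly 87 to 93% and 65 to 75%. Diphtheria seroprotection is therefore less widespread. Those below the cutoff are not necessarily unvaccinated or wholly susceptible, since many may retain partial protection and immune memory.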